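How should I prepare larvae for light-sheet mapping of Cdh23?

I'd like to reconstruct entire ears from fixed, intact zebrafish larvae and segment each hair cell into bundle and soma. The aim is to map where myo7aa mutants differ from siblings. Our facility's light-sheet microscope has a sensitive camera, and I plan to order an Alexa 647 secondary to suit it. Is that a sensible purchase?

It would serve for the bundles, but half of your map concerns somata. In these whole mounts, somatic Cdh23 falls below the detection limit of a dye-conjugated secondary, even in wild type. You get labelled bundles and dark somata in both genotypes, which looks like a successful stain with no somatic phenotype. In fact, wild type has a pool there whose staining is drastically reduced in the mutants. Don't count on a different camera to recover it.

What does reveal it is a biotinylated secondary (1:250, overnight at 4°C), followed by avidin-biotin-peroxidase complex (25 minutes) and fluorescent tyramide (1:50, 20 minutes), washing after each. Use all three. The peroxidase deposits many dye molecules near each bound antibody.

Give mutants and siblings identical development, and confirm on your instrument that wild-type somata stand out from no-primary and Cdh23-deficient controls. A region that is empty in your reference cannot register a decrease. Present the result as a map of staining, without protein ratios.

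Spend the money on the three amplification reagents, choosing a tyramide that suits your lasers.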